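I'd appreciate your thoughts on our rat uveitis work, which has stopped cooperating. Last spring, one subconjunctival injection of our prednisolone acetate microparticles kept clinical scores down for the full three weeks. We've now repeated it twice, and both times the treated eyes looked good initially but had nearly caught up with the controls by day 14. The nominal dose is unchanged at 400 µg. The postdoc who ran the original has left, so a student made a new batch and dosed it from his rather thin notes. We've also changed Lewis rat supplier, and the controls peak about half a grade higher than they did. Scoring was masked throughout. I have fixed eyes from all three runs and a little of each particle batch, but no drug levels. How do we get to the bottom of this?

My best bet is that the new batch runs out early. Good initial control followed by relapse, twice, fits a shorter-lived depot better than it fits slightly more severe disease. I'd investigate in this order.

1. Compare the batches. Smaller or more porous particles, or more surface drug, would release faster, while lower loading would shorten cover if doses were weighed using the old loading figure. Examine both by microscopy, size them and measure drug content by HPLC. Then compare release at 37 °C under sink conditions, sampling at 1, 6 and 24 hours and twice weekly for three weeks. Measure prednisolone as well as the acetate, since it hydrolyzes. A larger burst should show within days, though the old batch may have aged. If they differ, ask the postdoc about polymer grade, mixing, washing and drying, and remake to match.

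2. Check what leaves the syringe. Settling, clogging or reflux could leave enough drug for only the first week. Have the student expel five mock doses into vials exactly as for dosing, and assay them. If they are low or variable, load each syringe just before use and consider 0.5% carboxymethylcellulose as a suspending agent. Watch an injection for leakage too, and ask both operators what volume they used. The same dose of slowly dissolving particles can deliver less to the eye from a large, dilute bleb, possibly because spreading increases loss to conjunctival blood vessels and lymphatics. This may not hold if a polymer controls release, but if the student used much more, return to the original volume and see whether cover recovers.

3. Consider the rats last. Stronger disease could break through as release tails off. See whether animals still relapse on a verified batch before changing supplier or reducing the immunizing dose, and check whether antigen or adjuvant lots changed.

Meanwhile, section the fixed eyes through the injection site, if the conjunctiva was retained. Less residual depot in the repeats supports either of the first two causes. Use frozen sections, because paraffin processing can dissolve the particles, and don't rely on fixed tissue for drug levels.

If the bench work is inconclusive, compare old particles, new particles and vehicle in the current rats with one operator and the same small injection volume, reserving enough old material now. Failure of only the new batch implicates manufacture, while failure of both points to technique or animals. Freeze unfixed injection sites at days 7 and 14 for drug assay.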